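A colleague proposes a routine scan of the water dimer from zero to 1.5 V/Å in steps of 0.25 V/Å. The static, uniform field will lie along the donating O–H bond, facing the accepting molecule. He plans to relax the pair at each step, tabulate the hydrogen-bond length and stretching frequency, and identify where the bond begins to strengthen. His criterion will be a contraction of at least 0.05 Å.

The grid is suitable, but the criterion will miss the onset. Water dimers bind more tightly above roughly 0.5 V/Å, while their hydrogen-bond length changes little up to around 2 V/Å.

The essential addition is an isolated water molecule, relaxed with its dipole aligned at every field in the scan. Strength is then twice that molecule's energy minus the dimer's energy at the identical field. A single field-free reference would inflate the result by including the molecules' individual stabilization.

This binding energy includes the cost of turning and distorting the molecules. At both ends of the scan, he should therefore also calculate an interaction energy, using same-field monomers held exactly as they sit in the pair. Matching trends let binding energy stand alone. Differing trends call for both, one for overall stability and the other for the contact.

Frequency cannot locate the onset either, since the donor stretch softens before binding appreciably grows. It can serve as corroboration after the monomer's shift is removed. The scan should go ahead with the monomer jobs added and the onset read from binding energy.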